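An enzymologist naturally assumes that if fluorescence holds still, nothing has happened. But an enzyme's change of shape can brighten a labelled substrate while rapid release of the product dims it, and that probably explains why some real steps go unseen. The general point is that a detector adding opposed contributions tells you only their balance.

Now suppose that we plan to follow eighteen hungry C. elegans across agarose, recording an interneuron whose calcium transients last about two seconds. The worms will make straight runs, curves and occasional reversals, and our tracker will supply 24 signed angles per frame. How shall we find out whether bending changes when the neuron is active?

You may want to add up the sizes of all the angles. But then you too have built a detector with two inputs, where a gain in one can pay for a loss in the other. For brightening, read regular undulation, and for dimming, read fading turns. It's a known fact about worms that these amplitudes tend to move oppositely, so we might announce no relationship while the gait is changing. Signed averages and phase tests can overlook it as well.

The enzymologist may need another label, but we can separate our signals by calculation. Find the principal components of wild-type posture, the eigenworms. Rebuild every frame from the first two, and you have undulation. What remains is turning. Add the absolute angles within each, keep forward crawling only, and average each amplitude around the calcium peaks, beginning with two-second windows.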